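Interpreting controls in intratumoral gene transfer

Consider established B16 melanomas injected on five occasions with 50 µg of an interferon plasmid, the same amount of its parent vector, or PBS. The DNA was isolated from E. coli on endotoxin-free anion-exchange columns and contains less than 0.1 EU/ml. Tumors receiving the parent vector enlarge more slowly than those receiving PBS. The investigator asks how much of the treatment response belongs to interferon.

Passing an endotoxin test does not exclude other co-purified bacterial stimulants, so repurify before attributing the vector's effect to CpG motifs. Extract both plasmids three times with Triton X-114, mixing cold, separating at 37°C, and retaining the upper phase, then precipitate the DNA. Because the sequence is unchanged, any activity lost points to a contaminant. The supporting evidence is narrow, so verify this by comparing growth under PBS and under one vector batch before and after extraction. Estimate interferon's contribution from the difference between the two extracted plasmids.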